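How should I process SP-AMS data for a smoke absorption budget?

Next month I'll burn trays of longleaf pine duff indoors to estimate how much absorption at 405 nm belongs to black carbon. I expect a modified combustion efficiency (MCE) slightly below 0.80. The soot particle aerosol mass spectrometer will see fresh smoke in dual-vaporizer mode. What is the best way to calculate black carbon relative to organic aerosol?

Count only C₁⁺–C₄⁺, at m/z 12, 24, 36 and 48, as black carbon. When duff smolders, larger clusters contribute around 90% of the apparent signal, most likely because the laser chars organic material. Including them lifts your ratio above the thermal-optical value and would credit black carbon with more absorption. Dropping them restores agreement for the ratio, though absolute mass needs its own validation. The full sum remains fine for more flaming burns at MCE 0.90–0.94. For your trays, use the four small clusters and confirm the ratio with filters collected alongside.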